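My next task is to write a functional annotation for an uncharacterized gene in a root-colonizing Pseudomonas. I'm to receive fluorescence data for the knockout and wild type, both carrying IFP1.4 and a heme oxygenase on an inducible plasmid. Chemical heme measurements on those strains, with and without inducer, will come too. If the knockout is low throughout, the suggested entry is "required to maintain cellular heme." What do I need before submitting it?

The annotation will describe the gene in an ordinary cell, but every sample I'm being offered contains an enzyme that breaks down heme. That includes the uninduced ones, given promoter leak. Agreement between chemistry and fluorescence would tell me only that the reporter reads its own host correctly.

Could that change the entry? In P. aeruginosa, ΔphuUV has less heme than wild type with this type of sensor, even uninduced, and more without it. The oxygenase's consumption of heme might affect the two genotypes unequally. I can't predict my knockout from that mutant, but a reversal here would put the opposite function into a database, so I need cells without the reporter.

1. I'll put the empty vector into the knockout and wild type.
2. I'll grow those beside induced and uninduced reporter cultures of both strains. Four biological replicates makes twenty-four cultures, all sharing medium, heme supply and harvest time.
3. I'll wash the cells, heat samples in oxalic acid and read porphyrin fluorescence. From each reading I'll subtract its unheated blank, then normalize to biomass.
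4. If I add pyridine hemochrome as a second measurement, I'll apply it to every group. The two assays can point in opposite directions, in which case I'll leave the direction out of the entry.
5. I'll calculate knockout divided by wild type, with its uncertainty, for each condition. The empty-vector ratio is the one that speaks for the gene, however well the other two agree.

If all three ratios match, I can keep using IFP1.4 for this knockout in this medium. If the ratio clearly shifts or flips, I'll describe the phenotype of the reporter-free cells. For now I'm holding the annotation and requesting the empty vector, and I'll submit the suggested wording only if the deficit appears in those cultures.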